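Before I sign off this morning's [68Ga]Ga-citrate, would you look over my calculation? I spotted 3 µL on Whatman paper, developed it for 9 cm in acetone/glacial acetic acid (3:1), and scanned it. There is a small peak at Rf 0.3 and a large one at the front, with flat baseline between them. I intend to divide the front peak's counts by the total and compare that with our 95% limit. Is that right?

Yes, that calculation suits your system. Paper becomes a concern when it is developed in aqueous acetate buffer. Free gallium can then form two peaks, near Rf 0.2 and 0.95, and the faster one passes for product. The remedy in that case is iTLC-SG. You used acetone/glacial acetic acid, in which free gallium runs at about 0.3 and the citrate at about 1, so you can keep your paper and proceed as planned.

1. Look up your routine controls, or run generator eluate and product on separate strips with the same spot volume and distance. Eluate should give a single peak near 0.3 and nothing at the front. Findings for these systems differ among laboratories, so your own controls should settle the positions.
2. Place the boundary on the flat baseline between the two peaks. Include everything from the origin to that boundary in the impurity region, and make sure the product region covers the whole front peak.
3. Subtract background from both regions. Correct for decay if different parts of the strip were counted at different times, using a half-life of about 68 minutes.
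4. Calculate purity (%) = 100 × front region counts / total strip counts.
5. For the usual colloid check, develop an iTLC-SG strip in acid-citrate-dextrose solution A. Product and free gallium both move to the front, so colloid (%) = 100 × origin counts / total strip counts. Material at the origin of your paper is already counted as impurity, so do not deduct this figure again.
6. Record the purity, the colloid value, the support and the solvent with the traces.

If the controls behave as expected and your result is above 95%, the batch meets its radiochemical purity limit. Your figure needs no adjustment for hidden gallium.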